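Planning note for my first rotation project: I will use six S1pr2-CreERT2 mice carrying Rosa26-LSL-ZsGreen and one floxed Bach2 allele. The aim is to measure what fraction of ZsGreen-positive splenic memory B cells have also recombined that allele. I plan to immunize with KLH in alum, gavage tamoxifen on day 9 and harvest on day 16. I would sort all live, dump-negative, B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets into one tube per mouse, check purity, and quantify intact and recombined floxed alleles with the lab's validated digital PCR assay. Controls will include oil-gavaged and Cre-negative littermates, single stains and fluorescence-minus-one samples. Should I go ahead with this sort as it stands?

We want the fraction of reporter-positive memory cells that have also recombined Bach2, so let's start with what the PCR counts. Each cell carries one floxed allele, either intact or recombined. Recombined copies divided by recombined plus intact floxed copies therefore gives us the cell fraction directly, and the validated assay should keep the wild-type allele out of that sum. Rosa26 may well recombine more readily than Bach2, but that discordance is what we are measuring.

Are we sorting the right cells? Tamoxifen on day 9 marks mainly germinal center cells, and CD38⁺ GL7⁻ selects those with a memory phenotype a week later. That is enough time for ZsGreen to accumulate and for most recombination to finish. Taking all the positives into one tube also avoids selecting on brightness. ZsGreen can spill heavily into neighboring channels, but we have single stains and fluorescence-minus-one samples to set compensation and gates. The oil controls will show us tamoxifen-independent labeling, and the purity check will reveal unlabeled or germinal center contaminants.

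Next we should ask about numbers, since these cells are rare. If only 500 floxed copies from a mouse are read, our binomial standard error is at worst about two percentage points. Even 100 copies gives about five, so a modest yield still provides a useful estimate, and separate tubes preserve the variation among our six mice.

Finally, Bach2 dosage influences memory differentiation, so losing one copy could change which cells reach our gate. That would matter if we were inferring the initial recombination efficiency in the germinal center. Our question concerns the memory cells present on day 16, and any such selection is part of that answer.

None of these risks looks likely to distort the fraction we are after, so we can go ahead with the sort as it stands.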